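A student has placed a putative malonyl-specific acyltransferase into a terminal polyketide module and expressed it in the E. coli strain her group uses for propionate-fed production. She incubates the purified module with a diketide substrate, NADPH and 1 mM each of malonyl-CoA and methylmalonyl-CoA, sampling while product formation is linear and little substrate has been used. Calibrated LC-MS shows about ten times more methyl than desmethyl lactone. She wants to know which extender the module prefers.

Start from how each lactone forms. Two extenders compete for one module, so each product accumulates at a rate proportional to its extender's concentration multiplied by the efficiency with which the module uses it. Dividing one rate by the other cancels the shared enzyme term:

desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA].

Here S is the ratio of those efficiencies.

Inside propionate-fed E. coli, the concentration term is unknown and can be very small, so a malonyl-selective module may make mostly methyl product. In that setting, one would add the malonate importer MatC and the ligase MatB, and feed malonate, before judging the domain.

This student's products formed in a tube containing purified protein and equal, barely depleted extenders. The expression host's metabolism plays no part, and the concentration term equals one. Thus S ≈ 0.1, and she can read the ratio directly, with no strain engineering.

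She should report a roughly tenfold preference for methylmalonyl-CoA under her assay conditions. The value describes the whole module, since transfer, condensation and release all precede the measured product.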